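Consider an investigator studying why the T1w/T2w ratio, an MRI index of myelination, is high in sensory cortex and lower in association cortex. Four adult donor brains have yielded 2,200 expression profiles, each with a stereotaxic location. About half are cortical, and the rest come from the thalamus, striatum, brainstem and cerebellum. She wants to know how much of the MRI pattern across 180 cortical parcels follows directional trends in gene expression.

She should learn the trends from all 2,200 profiles. After correcting donor effects across structures together, she fits partial least squares of centered expression against standardized (|x|, y, z). Only afterward does she select the cortical scores, average them by parcel, and regress T1w/T2w on the roughly three components jointly.

Selecting cortex first seems natural, but cortex varies comparatively little, and contrasts between structures help reveal axes that continue through it. Because evidence for this advantage is limited, she should also fit cortex alone and bootstrap the difference in R².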